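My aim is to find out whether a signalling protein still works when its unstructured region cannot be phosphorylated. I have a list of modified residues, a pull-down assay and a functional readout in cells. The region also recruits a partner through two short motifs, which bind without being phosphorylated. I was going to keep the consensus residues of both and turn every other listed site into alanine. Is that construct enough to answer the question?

No, because partners also hold residues beyond the consensus. A flanking alanine can weaken binding directly, and modest losses at two motifs can add up to a functional failure.

Map each motif's whole bound segment first. For DYNLL1, allow the anchor, at least five preceding residues and a small margin afterwards. Other partners need their own boundaries. Mutate only outside these segments in your main construct, counting doubtful positions as inside. Test inside sites separately, one at a time and together, against parent and anchor-disabled controls. Losing function along with binding does not establish that phosphorylation matters.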